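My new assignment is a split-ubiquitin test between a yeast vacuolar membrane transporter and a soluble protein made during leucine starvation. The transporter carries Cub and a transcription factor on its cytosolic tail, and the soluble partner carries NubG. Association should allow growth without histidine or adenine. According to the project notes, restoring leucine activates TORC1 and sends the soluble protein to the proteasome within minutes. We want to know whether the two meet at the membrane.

Although the bait sits at the vacuole, the prey dies in the proteasome, and any plate that supports growth is likely to keep TORC1 active. Split ubiquitin still needs both partners present. I cannot simply shut TORC1 off with rapamycin, because colonies are my signal, and partial inhibition may not save the prey.

So I will put 75 µM MG-132 in the agar, with 0.003% SDS to help it enter and 0.5% DMSO. For a liter at 55°C, that means 5 mL of a 15 mM DMSO stock plus 0.3 mL of 10% SDS. Reporter release depends on deubiquitinating enzymes, so it should continue.

The pair and both positive and negative controls go on as tenfold dilutions, using plasmid-selection agar and each reporter selection, with matched plates omitting only MG-132. On day three at 30°C, I want reporter growth above the negative control despite equal general growth.

The dose is only a starting point. I will verify prey stabilization by immunoblot and test any hit with a separate binding assay.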